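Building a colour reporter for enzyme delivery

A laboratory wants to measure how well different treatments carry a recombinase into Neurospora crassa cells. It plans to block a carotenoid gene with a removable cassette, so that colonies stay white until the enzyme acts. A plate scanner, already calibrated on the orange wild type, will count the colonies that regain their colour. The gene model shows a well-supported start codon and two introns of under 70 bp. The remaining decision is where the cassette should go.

Colour reports how well the excised allele works, and Cre excision always leaves a 34 bp loxP scar. In a short intron, that scar can weaken expression despite intact splice signals, so the scanner may miss pale excisants. Insert the cassette about 7 bp upstream of the start codon, deleting nothing and keeping the scar free of start codons. It still blocks the gene there, but its scar can be nearly harmless. Evidence is limited and laboratories report mixed results, so compare PCR-confirmed excisants with both white and orange controls before setting the scanner's threshold.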